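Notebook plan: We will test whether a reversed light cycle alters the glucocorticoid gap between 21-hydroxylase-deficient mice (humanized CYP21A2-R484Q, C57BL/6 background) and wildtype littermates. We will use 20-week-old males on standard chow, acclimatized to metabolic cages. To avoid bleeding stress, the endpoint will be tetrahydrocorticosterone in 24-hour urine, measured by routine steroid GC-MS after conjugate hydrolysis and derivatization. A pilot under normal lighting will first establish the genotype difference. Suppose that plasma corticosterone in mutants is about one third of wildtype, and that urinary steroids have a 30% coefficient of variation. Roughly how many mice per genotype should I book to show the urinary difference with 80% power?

A 30% coefficient of variation corresponds to a standard deviation of about 0.29 on the natural log scale. A threefold difference is 1.10 on that scale, or 3.7 standard deviations, so three or four mice per genotype would give 80% power at a two-sided 5% level. This holds only if urinary tetrahydrocorticosterone is measurable and preserves the plasma ratio.

Incomplete collection and cage stress could erode that ratio, but acclimatization and a large effect make them manageable. A full day's urine also averages over circadian phase. The less examined assumption is that male mice excrete corticosterone as the metabolite a routine, clinically derived panel expects.

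Humans dispose of much of their glucocorticoid as conjugated tetrahydro metabolites. Mice send a substantial share into faeces, and their urinary products reflect extensive 20-reduction, hydroxylation and side-chain oxidation to acids. Hepatic ring reduction also depends on sex, with 5-alpha reduction tending to be lower in males. Tetrahydrocorticosterone could therefore be a trace product even in wildtype males. Hydrolysis and derivatization cannot recover a metabolite that was scarcely formed.

A minor product can still track secretion, and GC-MS is sensitive. However, mutants would need to be quantified at a third of an already small signal, against increased precursor metabolites. The assumed variation for urinary steroids in general gives no assurance of this, and extra animals cannot separate two groups below the detection limit. Corticosterone itself is measurable in mouse urine and avoids dependence on that pathway, while mass spectrometry distinguishes it from accumulated precursors. If its difference were only twofold, about five mice per group would suffice.

Book six males per genotype, and change the endpoint to 24-hour urinary corticosterone by LC-MS/MS. This covers a twofold difference and one lost collection per group. I am moderately confident in that number. Tetrahydrocorticosterone risks being too scarce in these males to show the difference at any practical sample size.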